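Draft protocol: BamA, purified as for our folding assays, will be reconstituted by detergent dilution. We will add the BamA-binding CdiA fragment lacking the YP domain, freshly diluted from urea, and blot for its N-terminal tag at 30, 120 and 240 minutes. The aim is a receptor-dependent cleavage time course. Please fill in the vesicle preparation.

Comments: This draft gives an established protein a different task. A recipe proven for the first task may fail at the second, because the two need not share a mechanism. CdiA probably inserts itself after docking on BamA, and copying a folding recipe based on E. coli polar extract would leave every time point without detectable product. Only saturated C10–C14 phosphatidylcholines are known to support cleavage, with DMPC the best.

1. Mix 40 µl of sonicated DMPC (20 mg/ml) with 200 µl of 10 µM BamA in 0.03% dodecyl maltoside. Prepare empty liposomes too.
2. After five minutes on ice, add 8 ml of detergent-free buffer and chill for 30 minutes.
3. Pellet at 250,000 × g for two hours, resuspend in 200 µl and sonicate briefly.
4. Incubate 2.5 µM BamA with 1 µM CdiA at 25 °C. Expect over 70% final cleavage, against roughly 10% with empty liposomes.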